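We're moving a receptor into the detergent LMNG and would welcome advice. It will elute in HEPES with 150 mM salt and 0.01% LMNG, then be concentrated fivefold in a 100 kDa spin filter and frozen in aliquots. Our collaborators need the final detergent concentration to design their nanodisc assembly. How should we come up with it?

You need the composition of a buffer after filtration, and a filter's rated size can mislead about additives in either direction. Assume that your LMNG passes, and you may understate it, leaving your collaborators removing too little. Assume that it stays, and you may overstate it.

Looking up the micelle mass won't decide this, because retention depends on the device and starting concentration. Dilute DDM, with 70 kDa micelles, crosses 50 kDa polyethersulfone but collects above 50 kDa regenerated cellulose or 30 kDa polyethersulfone. Nobody knows why, so I wouldn't extend either behaviour to LMNG.

Put your exact buffer through the same model of filter, fivefold, and assay feed, retentate and filtrate, checking that the amounts balance. That estimates free LMNG. Then assay one real aliquot, which includes bound detergent, and send that total.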